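Can a solution be trusted to do only the job assigned to it? A highly reduced form of vitamin B12, held by the protein CarH, oxidises faster in Tris buffer than in phosphate, even without oxygen. Tris possibly reacts with it, so tidy measurements understate how long the protein can protect it.

Likewise, sorbitol is used to adjust the concentration of dissolved particles around isolated lymph vessels. Yet it slows their contractions even when that total is unchanged, possibly by being metabolised. In both cases a plentiful supporting ingredient helps set the result.

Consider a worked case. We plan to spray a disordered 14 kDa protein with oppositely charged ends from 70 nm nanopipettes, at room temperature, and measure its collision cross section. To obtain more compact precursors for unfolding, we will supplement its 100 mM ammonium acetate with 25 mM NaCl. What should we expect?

The salts, like Tris and sorbitol, are abundant enough for a weak effect to matter. Their particular effect is to screen the attraction between the protein's ends, so the plan will yield fewer compact ions.

Expect higher charge states and a mean cross section larger by perhaps a tenth, although that size rests on one protein. Sodium adducts compact the ions too little to offset expansion in solution. Substitution helps with Tris and sorbitol, but ammonium acetate also screens, so here the total ionic strength must fall. Omit NaCl, drop to about 20 mM ammonium acetate, and select an intense, low-charge precursor with compact measured mobility.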